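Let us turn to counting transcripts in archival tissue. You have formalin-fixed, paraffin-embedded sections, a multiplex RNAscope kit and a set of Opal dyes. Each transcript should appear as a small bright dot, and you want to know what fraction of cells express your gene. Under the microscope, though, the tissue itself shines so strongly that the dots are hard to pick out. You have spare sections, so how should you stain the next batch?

You can photobleach that glow, and what matters most is when. Instinct says to do it in pretreatment, before there is anything to spoil. But your RNA is already there, and alkali probably degrades it before the probes bind. Staining suffers, and expressing cells can look negative. Wait until the end, and you risk destroying your dyes.

So hybridize, apply AMP1, AMP2 and AMP3, and bleach then. The assembled amplification trees survive well enough to give countable dots, and you have not yet added HRP or fluorophore.

After a PBS rinse, lay the slides in fresh PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide, on a white lightbox for 30 minutes. Wash well in sterile deionized water and then wash buffer, and develop your channels.

The evidence for this order is limited and qualitative, so try control probes on adjacent sections with and without bleaching. At identical imaging settings, you want lower background, steady PPIB counts and blank dapB. If counts drop, shorten the bleach and keep its position.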